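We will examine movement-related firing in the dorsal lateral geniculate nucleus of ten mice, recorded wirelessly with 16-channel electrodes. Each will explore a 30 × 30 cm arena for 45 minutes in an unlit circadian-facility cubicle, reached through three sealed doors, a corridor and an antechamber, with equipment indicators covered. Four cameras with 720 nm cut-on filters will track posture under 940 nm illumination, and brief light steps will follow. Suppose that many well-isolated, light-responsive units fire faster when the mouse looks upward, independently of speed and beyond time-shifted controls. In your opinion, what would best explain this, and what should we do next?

From the mouse's side, the session begins with handling and transfer, followed by 45 minutes in which its retina becomes increasingly sensitive. If anything overhead were visible, each upward look would change retinal illumination, producing firing that survives both your speed and time-shift controls. So it is worth asking what it could see.

Three sealed doors and covered indicators leave little opportunity for stray room light. The camera filters do nothing to protect the eye, but the illumination is at 940 nm, where mouse rods, with their peak near 500 nm, are roughly ten or more orders of magnitude less sensitive. Mice also lack a long-wavelength cone. Ordinary tracking illumination would need a substantial short-wavelength contaminant to drive many units, which is unlikely with 940 nm LEDs. The light steps come afterwards, so they cannot affect the exploration data.

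The mouse may also be more alert when it rears or looks up, and arousal modulates geniculate firing even at constant speed. That could plausibly contribute, but it would still be a nonvisual influence. It predicts firing that follows alertness across postures and perhaps fades as the arena becomes familiar, whereas a postural signal should track head angle consistently from one bout to the next.

I think the best explanation is real, nonvisual modulation of geniculate neurons associated with upward-looking posture, possibly through vestibular, neck proprioceptive or motor-related inputs relayed by the brainstem, superior colliculus or cortex. I would next separate head pitch from rearing, compare early and late exploration, and compare active looking with passive tilt while monitoring arousal and eye position. Recording after silencing both retinas with an intravitreal blocker would then test whether retinal input is needed. Persistence would establish an extraretinal source, although a loss would need care because silencing also removes tonic drive.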